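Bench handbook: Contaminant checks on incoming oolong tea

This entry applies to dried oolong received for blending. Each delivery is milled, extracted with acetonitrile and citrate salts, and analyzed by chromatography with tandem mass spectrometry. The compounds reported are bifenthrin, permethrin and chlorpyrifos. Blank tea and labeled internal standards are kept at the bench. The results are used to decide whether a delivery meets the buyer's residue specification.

Hydrate these samples as usual. Added water can lower the signal of bases such as atropine and scopolamine, which are charged at citrate pH and probably stay in the aqueous layer. The three pesticides listed here are neutral and hydrophobic at that pH, so they pass readily into acetonitrile.

1. Add 10 mL of water to 2 g of tea and leave it for 30 minutes. Swelling the leaf makes trapped residues accessible.
2. Add the internal standards and 10 mL of acetonitrile, then shake thoroughly. Early addition lets the standards track later losses.
3. Add 4 g of magnesium sulfate, 1 g of sodium chloride, 1 g of trisodium citrate and 0.5 g of disodium citrate. Shake immediately to prevent clumping, then centrifuge to separate the layers.
4. Clean the upper layer with primary secondary amine and magnesium sulfate, which remove acidic interferences and residual water.
5. Quantify against matrix-matched standards, because tea alters the response, and include a spiked blank to verify recovery.

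Reassess the first step if basic alkaloids are ever added to the panel.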